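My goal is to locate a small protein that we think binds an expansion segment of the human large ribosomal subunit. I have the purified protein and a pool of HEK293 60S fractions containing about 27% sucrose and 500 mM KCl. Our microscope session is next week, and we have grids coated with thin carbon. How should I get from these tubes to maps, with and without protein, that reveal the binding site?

Most people would first exchange the subunits into sugar-free buffer to improve contrast. That can make free subunits aggregate or lose order in their outer rRNA, which is where you expect binding. Instead, keep about 12% sucrose during concentration and about 1.2% on the grid.

1. Design a diluent for one sixfold dilution, using (6 × target − pool)/5 for each solute. You need (72 − 27)/5 = 9% sucrose and (600 − 500)/5 = 20 mM KCl. Add 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
2. Mix five volumes with one volume of pool and ultrafilter to roughly 2 µM. Skip desalting columns and repeated washes. You may snap-freeze this stock.
3. On the day, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. Count your protein within that volume, so both samples contain 200 nM subunits and 1.2% sucrose. If binding requires another dilution, adjust sucrose separately.
4. Place 4 µL on glow-discharged thin carbon at 4 °C, wait 40 seconds, blot and plunge.
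5. Screen sucrose levels on either side for clumping and contrast. If time allows, use tomograms to inspect ice thickness, particle depth and crowding at hole edges.
6. Compare bound and unbound maps using equal particle counts and a common filter near 6 Å.

Inspect the target segment even if the core reaches 2 Å. If it is weak, especially alongside other features on the same face, repeat with more sucrose before calling it flexible. Density that returns points to handling damage.

Sucrose may protect subunits at the concentrator membrane or the air–water interface, which is why it stays in at both stages. The mechanism and best concentration are unsettled, so let your screen decide the final amount.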